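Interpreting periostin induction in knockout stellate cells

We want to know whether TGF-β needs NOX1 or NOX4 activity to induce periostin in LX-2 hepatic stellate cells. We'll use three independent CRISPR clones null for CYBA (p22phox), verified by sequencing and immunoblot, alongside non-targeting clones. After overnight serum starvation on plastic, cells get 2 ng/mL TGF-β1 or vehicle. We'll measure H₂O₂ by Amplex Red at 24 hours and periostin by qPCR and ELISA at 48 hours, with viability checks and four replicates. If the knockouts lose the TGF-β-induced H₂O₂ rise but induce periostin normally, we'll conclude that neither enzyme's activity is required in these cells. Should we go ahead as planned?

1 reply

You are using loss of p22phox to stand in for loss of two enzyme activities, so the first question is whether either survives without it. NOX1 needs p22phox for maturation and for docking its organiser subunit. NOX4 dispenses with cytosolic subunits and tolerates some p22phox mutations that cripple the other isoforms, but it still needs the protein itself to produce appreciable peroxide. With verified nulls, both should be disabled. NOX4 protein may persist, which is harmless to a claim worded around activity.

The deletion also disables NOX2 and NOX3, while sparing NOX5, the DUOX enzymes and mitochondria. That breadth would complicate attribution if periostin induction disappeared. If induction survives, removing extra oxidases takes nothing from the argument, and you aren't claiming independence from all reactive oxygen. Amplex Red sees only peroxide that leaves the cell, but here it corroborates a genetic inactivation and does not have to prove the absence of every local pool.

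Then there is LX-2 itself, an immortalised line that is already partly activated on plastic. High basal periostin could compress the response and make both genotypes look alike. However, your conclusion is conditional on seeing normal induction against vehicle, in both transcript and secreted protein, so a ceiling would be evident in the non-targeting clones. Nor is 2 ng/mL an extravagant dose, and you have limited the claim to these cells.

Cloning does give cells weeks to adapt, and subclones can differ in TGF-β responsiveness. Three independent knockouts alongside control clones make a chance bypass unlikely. A shared adaptation remains conceivable, so could one conceal a need for either enzyme? Losing the induced peroxide rise would not exclude that by itself, because another source could hold output high and flat with or without TGF-β. Had you deleted NOX4 alone, NOX1 might supply that peroxide even with its expression unchanged, since its activity depends on partners such as p22phox. Evidence on how generally such compensation occurs is mixed, so in that design you would need to check it by comparing absolute peroxide between genotypes and silencing NOX1.

Here you have removed the subunit that both enzymes need, so neither can cover for the other. Any peroxide that remains must come from elsewhere, and your conclusion makes no claim about other sources. The Amplex Red readings you already plan will show the baseline if you report them as absolute rates.

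I would run it as planned. If the pattern you describe holds across the three clones, you can say with good confidence that TGF-β induces periostin in these cells without NOX1 or NOX4 activity.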